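**Checking automated separations**

A fungal geneticist would naturally expect genes silenced in culture to stay silent in the host plant. Some rebound there, possibly through regulation by related genes, so every target needs measuring under the conditions of the real experiment.

Someone delivering several plasmids together might likewise expect one reporter to speak for all. For unknown reasons, many cells express only some, so each plasmid needs its own reporter. In both cases, a convenient check overstates coverage.

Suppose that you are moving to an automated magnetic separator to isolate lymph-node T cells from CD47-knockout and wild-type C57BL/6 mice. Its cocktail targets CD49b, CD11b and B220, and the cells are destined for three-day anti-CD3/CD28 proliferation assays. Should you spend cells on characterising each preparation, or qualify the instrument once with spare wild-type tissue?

A single qualification assumes that coverage transfers between samples, leaving escapers unseen wherever it doesn't. Wild-type tissue is the fungal culture here, and one purity figure is the solitary reporter.

In spleen, immature NK cells lack these three markers and escape. Knockouts have more, and theirs divide more in culture, which can mimic a T-cell phenotype. For lymph nodes this is a suspicion, so check each preparation.

1. Stain both genotypes for viability, CD3, CD4, CD8 and NK1.1 before dye labelling.
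2. Compare CD3−CD4−CD8−NK1.1+ cells as percentages of live singlets.
3. If carryover differs, consider adding anti-NK1.1 to both depletions, which also removes NKT cells, and recheck.
4. Plate equal CD3+ numbers.
5. Restain at harvest, and score division within NK1.1-negative CD4+ and CD8+ cells.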